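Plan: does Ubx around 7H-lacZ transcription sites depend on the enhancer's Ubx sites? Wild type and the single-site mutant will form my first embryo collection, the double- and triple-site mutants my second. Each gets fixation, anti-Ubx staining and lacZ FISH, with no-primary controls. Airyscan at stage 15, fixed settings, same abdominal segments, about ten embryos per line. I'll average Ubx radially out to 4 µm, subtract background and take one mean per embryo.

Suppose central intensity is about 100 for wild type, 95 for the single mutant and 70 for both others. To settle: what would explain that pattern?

Let's write the collection beside each number: 100 and 95 come from the first, and 70 and 70 from the second. We could read this as one lost site being tolerated and two abolishing Ubx enrichment, but the only large step falls exactly where the batch changes.

Would our controls cancel a batch effect? Fixed settings hold the microscope steady, and background subtraction removes an additive offset. Fixation, antibody penetration and epitope damage during FISH instead multiply the specific signal, which no-primary controls cannot report. We would need the second collection to stain just 30% more weakly, and that is quite ordinary for separately processed embryos. Meanwhile, the comparisons within collections show almost no effect of losing another site.

The radial profiles can help. If the second collection is also about 30% dimmer away from the transcription site, and in neighbouring nuclei, staining explains it, because mutating a reporter should not lower Ubx throughout the tissue. Real loss of recruitment would flatten the central peak relative to its surroundings.

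So a batch difference is our leading explanation, and these numbers cannot establish dependence on the sites. We should divide central intensity by the same nucleus's mean Ubx and process all four lines together, or at least include wild type in every collection.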